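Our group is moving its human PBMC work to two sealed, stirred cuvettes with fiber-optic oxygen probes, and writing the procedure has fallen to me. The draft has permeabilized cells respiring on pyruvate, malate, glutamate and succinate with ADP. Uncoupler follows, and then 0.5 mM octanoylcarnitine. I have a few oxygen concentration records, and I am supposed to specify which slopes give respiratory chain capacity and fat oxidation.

These records arise as the cells draw down dissolved oxygen, so each slope reflects the net effect of everything injected so far, including any inhibition. Octanoylcarnitine at 0.5 mM can slow uncoupled PBMCs on this substrate mixture. The last slope could therefore understate capacity whichever probe records it. My main change is to separate the two measurements.

1. I will keep octanoylcarnitine out of the first cuvette. With the other four substrates, I will record the ADP-stimulated rate, P, and titrate uncoupler to obtain electron transfer capacity, E.

2. I will start the second cuvette coupled, with ADP and 0.1 mM malate, and add octanoylcarnitine followed by cytochrome c. The increase over the low-malate rate is fatty acid oxidation. I can then add the remaining substrates and uncouple, but I will call that rate maximal only if it matches the first cuvette.

3. I will bring both to an uncoupled state with succinate, glycerophosphate and rotenone, retitrating uncoupler after the new substrate. A mismatch may mean too little uncoupler. A match cannot clear the NADH pathway, which rotenone blocks.

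4. I will finish with antimycin and subtract the residual rate. If E is clearly below P, I will look for inhibition, drift or a wrong uncoupler dose.

5. The inhibition rests on little evidence and has no established size, so I will run a pilot injecting octanoylcarnitine at the uncoupled plateau. The loss is 1 − (rate after/rate before), using antimycin-corrected slopes close to the injection. A vehicle injection will reveal drift. A drop alone will not mean that fat oxidation is defective.

When a sample fills only one cuvette, the main endpoint decides. For capacity, I read before any octanoylcarnitine. If we need both answers, I must first validate early addition in a few paired runs.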